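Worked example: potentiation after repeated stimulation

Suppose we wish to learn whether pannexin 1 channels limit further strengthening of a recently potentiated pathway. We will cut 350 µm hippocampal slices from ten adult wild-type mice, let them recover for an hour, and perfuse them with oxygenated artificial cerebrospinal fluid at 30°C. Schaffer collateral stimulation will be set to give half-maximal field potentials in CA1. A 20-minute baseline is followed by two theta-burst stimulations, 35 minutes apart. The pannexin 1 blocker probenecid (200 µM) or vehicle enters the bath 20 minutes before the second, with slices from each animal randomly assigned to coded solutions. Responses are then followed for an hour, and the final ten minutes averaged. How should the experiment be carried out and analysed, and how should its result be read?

I first need to separate the second potentiation from what remains of the first. Probenecid arrives 15 minutes after the first burst, while the response may still be settling, so an effect on that decay or on ordinary transmission could resemble altered further strengthening. The second increment may be only a few tens of percent, so a drift of roughly 10% would matter. The 20-minute wash-in should expose a shift that large, and slices given drug without a second burst would reveal a slower one.

I also wonder about specificity. Pannexin 2 would have to form active surface channels here, be substantially blocked at 200 µM and influence potentiation. I have little reason to expect all three, whereas this concentration is in the range that inhibits pannexin 1, albeit incompletely. Probenecid also affects organic anion transporters, which limits how firmly I can name the target without undermining the comparison.

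I would therefore run it as planned, matching vehicle and pH, keeping stimulus strength fixed and monitoring the fibre volley. I would normalise initial field potential slopes to the original baseline and check that the groups potentiated similarly before drug addition. For each slice, I would then compare the final ten minutes with the five minutes before the second burst, average slices within each mouse and treatment, and analyse the ten paired differences. A larger increment with probenecid, with matching wash-in traces, would support pannexin 1 limiting further strengthening, and loss of that effect in knockout slices would secure the attribution. A smaller increment would suggest a facilitating role, while similar increments with a narrow confidence interval would argue against a substantial restraint relieved by this dose.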